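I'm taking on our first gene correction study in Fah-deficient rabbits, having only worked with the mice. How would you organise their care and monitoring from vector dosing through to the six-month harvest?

I'd dose on full NTBC, allow two to three weeks' recovery, then cycle withdrawal individually. Pilot this in two or three rabbits, since mouse schedules may not transfer.

- Beforehand, collect two baseline bleeds, screen for neutralising antibodies if using AAV, and agree rescue criteria with your vet.
- Check weight, appetite and droppings daily. Restart NTBC at 5–10% weight loss or reduced eating. Twelve hours without food or droppings needs urgent veterinary care, because gut stasis kills rabbits.
- Check liver enzymes, bilirubin, creatinine, tyrosine and succinylacetone weekly during cycling, then monthly with AFP.
- Around three months, consider ultrasound and a biopsy for FAH staining to guide stopping NTBC.
- At harvest, fix and freeze every lobe, any nodules, kidneys, spleen and gonads for histology, correction and biodistribution.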